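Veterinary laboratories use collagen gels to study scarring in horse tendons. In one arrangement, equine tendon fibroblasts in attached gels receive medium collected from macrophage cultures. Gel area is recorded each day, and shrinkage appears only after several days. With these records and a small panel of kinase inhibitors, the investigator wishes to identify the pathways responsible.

Dosing only at setup may wrongly exclude a pathway, because early treatment need not cover later signaling. In fibroblast–monocyte gels, JAK inhibition can succeed only when delayed, and TGF-β receptor inhibition only when early. Those timings are unverified for horse cells. First establish when untreated gels begin contracting, then start each inhibitor in separate gels at intervals across that lag, including some left drug-free for the first day. Add it to the existing medium, compare percent area loss with matched vehicle, and confirm target suppression before accepting a negative.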